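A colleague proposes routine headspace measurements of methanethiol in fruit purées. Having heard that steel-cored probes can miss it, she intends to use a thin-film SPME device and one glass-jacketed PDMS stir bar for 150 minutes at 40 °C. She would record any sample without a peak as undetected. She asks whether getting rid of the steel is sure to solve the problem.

Swapping samplers and trusting the new one is what most people would do, and her choice is the right default. In spiked mango purée, the pair measures down to around 5 µg/kg, while HiSorb probes can miss hundreds.

Success is not guaranteed, though, because results are mixed across labs. Nor is steel established as the cause. It may encourage oxidation to polysulfides, but the devices also differ in shape, area and possibly coating, and may just take up and release the thiol differently.

The plan therefore needs a recovery check in her own purée. She should run both samplers in triplicate under her proposed conditions, with no spike and with 10 and 100 µg/kg of methanethiol. Adding that compound alone lets her see whether extra polysulfides appear. A probe that recovers the thiol without them can stay in service. Failure of both samplers calls for a look at the standard, matrix, film coating, trap and desorption settings.

I recommend adopting the pair, with confirmed spike recovery required before any result is recorded as undetected.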